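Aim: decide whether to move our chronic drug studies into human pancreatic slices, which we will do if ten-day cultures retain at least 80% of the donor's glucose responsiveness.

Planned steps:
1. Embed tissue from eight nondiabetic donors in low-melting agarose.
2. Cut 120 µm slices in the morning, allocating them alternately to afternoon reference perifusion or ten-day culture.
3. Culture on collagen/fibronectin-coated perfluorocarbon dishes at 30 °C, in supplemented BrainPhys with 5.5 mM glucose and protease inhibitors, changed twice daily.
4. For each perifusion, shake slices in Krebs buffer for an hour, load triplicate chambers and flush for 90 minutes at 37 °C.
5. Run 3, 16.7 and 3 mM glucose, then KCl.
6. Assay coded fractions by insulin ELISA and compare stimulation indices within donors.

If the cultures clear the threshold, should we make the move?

Your threshold is a ratio, so it depends as much on the reference slices as on the cultured ones. Alternating slices and using triplicate chambers should reasonably absorb uneven islet distribution. Hypoxia and autodigestion are addressed by thin sections, oxygen-permeable dishes, protease inhibitors and frequent feeding. Culture at 30 °C could slow secretion, but both groups spend 90 minutes at 37 °C before testing, which should remove the immediate temperature effect.

The harder question is whether slices cut that morning represent the donor's responsiveness. They are only hours from ischemia, embedding and cutting. Injured beta cells can leak insulin at low glucose, while stressed survivors may respond weakly to high glucose, and both effects lower the stimulation index. Shaking and flushing will remove insulin and enzymes already released, but may not allow enough time for metabolic recovery. The cultured slices, meanwhile, have had days to recover and shed damaged cells.

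That asymmetry favors a pass. As a purely illustrative example, an index of 4 on the first afternoon and 3.6 on day ten suggests 90% retention. If recovered slices would have scored 7, retention is only about half. Pairing within donors cannot remove this bias, because every reference shares it. KCl confirms that depolarization releases insulin, but does not establish that glucose sensing has recovered. The index can also hold steady while basal and stimulated output collapse together.

I would not make the move on this comparison alone. I am fairly confident that it risks overstating retention, although the size of the error is uncertain. First, add reference slices from each donor rested for roughly 24 to 48 hours, and apply the threshold against whichever early time point responds better across donors. Second, examine basal and stimulated secretion separately in the fractions you already collect, to check that a preserved index does not conceal a large loss of output. If the cultures pass on that basis, moving your studies is reasonable.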